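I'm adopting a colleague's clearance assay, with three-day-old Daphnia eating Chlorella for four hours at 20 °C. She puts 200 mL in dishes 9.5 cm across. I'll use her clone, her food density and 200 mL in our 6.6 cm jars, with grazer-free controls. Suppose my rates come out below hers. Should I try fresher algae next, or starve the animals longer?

Before either, notice that you are copying her volume but giving it different proportions. An animal that feeds while swimming can behave differently in a differently shaped space, so its feeding rate partly belongs to the container.

Her water is 2.8 cm deep and yours will be 5.8 cm, which takes depth divided by diameter from 0.3 to about 0.9. In such a column Daphnia rest more, swim more slowly and clear less, probably because working upward against gravity leaves them meeting less food. You could end up blaming perfectly good cultures.

Vessel shape changes grazing itself, even with ample oxygen and unchanged controls, so try her geometry first. Run your jars beside 9.5 cm dishes, with six grazed vessels and six controls of each shape, keeping animal size, stocking, food and mixing equal. Use the dishes for any rate that you compare with hers.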